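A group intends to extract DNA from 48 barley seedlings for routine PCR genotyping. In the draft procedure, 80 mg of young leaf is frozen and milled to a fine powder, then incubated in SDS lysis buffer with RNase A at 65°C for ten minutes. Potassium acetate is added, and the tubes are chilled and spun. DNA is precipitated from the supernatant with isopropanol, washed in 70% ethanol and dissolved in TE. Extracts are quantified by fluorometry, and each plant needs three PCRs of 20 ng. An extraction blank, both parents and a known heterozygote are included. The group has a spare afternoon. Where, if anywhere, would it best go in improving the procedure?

Three PCRs at 20 ng come to 60 ng per plant, while 80 mg of finely milled young barley leaf should yield micrograms of DNA. Even a disappointing extraction giving one microgram would cover the requirement more than fifteen times. Longer lysis, a second extraction or extended precipitation would therefore only add DNA that nobody needs. Ten minutes at 65°C is fairly short, but the milling has already done the hard work of breaking the cell walls.

Purity is the more plausible way to lose a PCR. SDS inhibits polymerase, but chilling with potassium acetate precipitates it along with much of the protein and polysaccharide, and the ethanol wash removes residual salt. Young barley is not especially rich in the phenolics or mucilage that push people toward CTAB and chloroform. The EDTA in TE can bind magnesium, although the small volume needed for 20 ng should contribute very little compared with the magnesium in the reaction.

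One might wonder whether RNase A works well enough in warm detergent. It is a robust enzyme, and incomplete digestion would matter little here anyway, because a DNA-selective fluorescent dye largely ignores the RNA that would inflate an absorbance reading. Likewise, milling shears some DNA, but the fragments should remain far longer than routine genotyping amplicons.

That leaves wrong calls. The extraction blank watches for contaminated reagents, the parents show what each allele looks like, and the known heterozygote tests whether both alleles amplify together. Those controls cannot exclude a mishap in an individual tube, but neither could an afternoon of optimization. An occasional failed reaction can simply be repeated from the ample leftover extract, and with only 48 plants, a separate pilot would cost a fair fraction of the effort of the real run.

The procedure is already suited to its job, so the group should leave it unchanged and use the afternoon to start extracting.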